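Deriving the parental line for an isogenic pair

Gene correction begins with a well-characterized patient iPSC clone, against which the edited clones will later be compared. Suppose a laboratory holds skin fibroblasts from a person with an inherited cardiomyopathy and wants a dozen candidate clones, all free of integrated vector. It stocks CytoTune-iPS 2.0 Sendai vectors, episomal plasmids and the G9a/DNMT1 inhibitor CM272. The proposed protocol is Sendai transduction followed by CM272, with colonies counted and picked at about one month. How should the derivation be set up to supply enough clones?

The vector and the additive must be chosen as a pair. In human fibroblasts, CM272 roughly triples colony yield with inducible lentivirus and also improves episomal reprogramming. Added after Sendai transduction, it leaves no colonies. The proposed protocol would therefore supply nothing to edit, and spare wells would not rescue it.

Set up the derivation as follows.

1. Decide whether integration is acceptable. Where it is, doxycycline-inducible lentivirus can be used, with 200 nM CM272 given to the transduced cells for the 48 hours before induction. The requirement for vector-free clones excludes that route here.
2. If Sendai is to be used, omit CM272 and follow the standard protocol.
3. If the drug is wanted, transfect episomal plasmids instead and add it afterwards. Take the lentiviral dose and duration as a starting point to adjust.
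4. Before relying on a variation, such as pretreatment and washout ahead of Sendai, test it, since it is not established whether the failure extends that far. Divide a small batch of fibroblasts between drug and vehicle, using the same vector and the intended dose and timing. Count alkaline phosphatase-positive colonies around day 30, and reject the variation if vehicle gives colonies while the drug gives few or none.

Why should an enhancer ruin such an efficient vector? The likely explanation is an antiviral response. CM272 induces type I interferon response genes in fibroblasts, and this could suppress the RNA replication by which Sendai keeps supplying the factors. Plasmids and lentiviral vectors do not depend on that replication. Alternatively, the drug, which halves fibroblast growth at about 300 nM, may kill or arrest cells already stressed by transduction. The choice of protocol is the same under either explanation.

For this parental line, the laboratory should use Sendai alone and take the resulting clones forward to correction.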